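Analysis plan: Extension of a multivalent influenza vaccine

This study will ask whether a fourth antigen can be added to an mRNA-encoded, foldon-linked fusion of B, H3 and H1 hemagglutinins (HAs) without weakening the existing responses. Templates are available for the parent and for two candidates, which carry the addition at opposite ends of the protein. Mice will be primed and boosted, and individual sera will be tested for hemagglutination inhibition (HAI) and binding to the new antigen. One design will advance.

The primary candidate will be the one that retains B HA directly after the signal peptide and carries the addition last. The candidates will not be pooled as equivalent, because a domain preceding B HA can reduce its immunogenicity even when foldons and long linkers separate them.

Once full-length secretion is confirmed, each candidate will be compared with concurrently immunized parent controls. For each strain, we will compute d, the candidate's mean log2 HAI titer minus the parent's, with a 95% Welch interval. Raising 2 to the estimate and to each limit gives the geometric mean titer ratio and its interval.

B, H3 and H1 will be reported separately. Averaging could conceal a B deficit, while testing only the HA beside the insertion could miss a loss further along the chain. A wide interval spanning 1 will be considered inconclusive.

No particular fold change is assumed, since evidence for the position effect is narrow. Testing both ends checks it for this antigen. If neither candidate preserves HAI while eliciting antibody to the addition, we will evaluate that antigen as a co-formulated second mRNA.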